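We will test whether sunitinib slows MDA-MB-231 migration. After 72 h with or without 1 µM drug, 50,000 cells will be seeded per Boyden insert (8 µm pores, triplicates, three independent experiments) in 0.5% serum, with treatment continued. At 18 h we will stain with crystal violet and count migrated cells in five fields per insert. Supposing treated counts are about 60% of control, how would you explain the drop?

A Boyden count depends on how many healthy cells are seeded, how readily they cross, and how much they multiply during the assay. Seeding equal numbers after pretreatment removes any growth difference accumulated over the first 72 h.

The main alternative to reduced motility is that 90 h of sunitinib leaves the cells dying or generally unwell. To explain the result alone, this would have to remove or disable about 40% of the seeded cells. Sunitinib does accumulate in lysosomes, and low serum increases its free fraction, but substantial killing of MDA-MB-231 generally takes several micromolar or more. At 1 µM, mild growth slowing is more plausible, and most cells that died during pretreatment would be washed away before harvest. Toxicity is therefore unlikely to account for much of the drop. A viability count on parallel wells kept under the assay conditions would confirm this.

Unequal division during the assay is another possibility. Controls would need to multiply about 1.7-fold more than treated cells in 18 h. With a doubling time of roughly 25 to 35 h in full serum, that would require near-maximal control growth alongside complete arrest of treated cells. In 0.5% serum, the difference should be far smaller.

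The best explanation is that sunitinib reduces migration, with about 40% fewer cells crossing the membrane in 18 h under this pretreatment and continued exposure. Inhibition of kinase signalling that supports adhesion and cytoskeletal movement is the likely basis, although sunitinib inhibits many kinases at 1 µM and this experiment does not identify the responsible target.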